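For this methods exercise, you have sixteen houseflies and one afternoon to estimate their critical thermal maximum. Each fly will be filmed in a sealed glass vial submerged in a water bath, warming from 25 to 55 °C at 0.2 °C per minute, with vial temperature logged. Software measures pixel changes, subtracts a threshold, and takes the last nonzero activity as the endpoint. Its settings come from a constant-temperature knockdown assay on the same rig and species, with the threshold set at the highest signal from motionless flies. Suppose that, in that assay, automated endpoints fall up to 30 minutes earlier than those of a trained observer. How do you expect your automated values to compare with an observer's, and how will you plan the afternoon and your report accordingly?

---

The tempting calculation is that 30 minutes at 0.2 °C per minute puts the software as much as 6 °C below the observer. But would that delay carry over? It probably arises because a failing fly makes twitches that a person sees and the threshold erases. At constant temperature, that stage can drag on. On a ramp, heat injury accelerates steeply, so it should shrink to minutes. I wouldn't apply that correction.

Could sealing the vials matter? Several millilitres of air should supply one fly for this long, and any stress would affect both scoring methods. Thermal lag is no worry either, with a slow ramp and logged vial temperature.

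Then there's the bath, which is also part of the optical path. Water warmed from 25 to 55 °C releases dissolved air, so bubbles can grow on the glass and break away. A bath held at one temperature has had time to shed that gas, so the old threshold may never have met this noise.

That matters because the software takes the last nonzero signal. From general knowledge, I'd expect houseflies to collapse in the mid-forties, about 100 minutes into a 150-minute run. That leaves roughly 50 minutes of filming motionless flies in increasingly bubbly water, and one event above threshold replaces the true endpoint. Missed twitches cost perhaps a degree, whereas a late bubble could add nearly ten.

So I expect clean recordings to give values close to or slightly below an observer's, with a real risk of others landing far too high. I'm fairly confident that the old offset won't transfer, but less sure how often this rig will produce false movement.

I'd film all sixteen in one ramp, alongside an empty sealed vial to show when background signals cross the threshold. I'd spend the remaining time scoring each fly's last movement from the video, blind to the software's answer. The report would give both sets of temperatures and their paired differences, taking the visual scores as the estimate if automated activity outlasts the flies.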